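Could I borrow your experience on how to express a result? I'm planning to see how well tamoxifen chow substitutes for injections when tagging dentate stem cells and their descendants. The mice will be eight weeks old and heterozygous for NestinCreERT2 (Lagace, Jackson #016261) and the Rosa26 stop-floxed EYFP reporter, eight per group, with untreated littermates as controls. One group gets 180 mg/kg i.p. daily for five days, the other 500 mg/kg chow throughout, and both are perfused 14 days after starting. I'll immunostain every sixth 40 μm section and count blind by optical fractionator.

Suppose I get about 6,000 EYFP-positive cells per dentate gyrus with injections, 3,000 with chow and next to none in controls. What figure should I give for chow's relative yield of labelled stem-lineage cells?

My first thought is whether EYFP really marks the stem lineage, since some nestin drivers also label mature cells elsewhere in the hippocampus. To distort your ratio, such cells would have to make up a sizeable share of the dentate count. The Lagace line is largely restricted to the neurogenic lineage there, and stray cells in CA1 or CA3 fall outside your counting region, so that doesn't worry me. Untreated controls leave essentially nothing to subtract, and both groups share the same endpoint and counting method. I'd report chow's yield as 3,000/6,000, or about 50% of the injection yield at 14 days after starting, with a confidence interval from the individual mice.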